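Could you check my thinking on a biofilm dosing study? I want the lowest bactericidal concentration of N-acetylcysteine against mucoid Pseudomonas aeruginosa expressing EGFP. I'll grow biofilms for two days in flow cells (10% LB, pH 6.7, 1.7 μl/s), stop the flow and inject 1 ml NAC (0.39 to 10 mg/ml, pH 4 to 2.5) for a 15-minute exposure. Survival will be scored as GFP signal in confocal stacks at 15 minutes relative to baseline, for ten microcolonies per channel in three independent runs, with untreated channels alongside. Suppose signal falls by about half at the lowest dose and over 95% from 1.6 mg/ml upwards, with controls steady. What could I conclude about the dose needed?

Let's start with what the microscope counts, which is EGFP with a deprotonated chromophore. Its pKa is about 6, so it loses roughly half its brightness at pH 6 and around 90% at pH 5. Killing a cell needn't remove that signal within 15 minutes unless the protein leaks out or its surroundings change.

Now we add NAC at pH 4 to 2.5. Could the cells keep their cytoplasm neutral? NAC's carboxyl group has a pKa near 3.2, so a substantial fraction is uncharged and can carry protons inward. We have about 2.4 mM at the lowest dose and 10 mM at 1.6 mg/ml, with little buffering from 10% LB, and alginate is unlikely to hold back that much acid. An internal pH near 6 would halve the signal, and cells can survive that. A little below 5 would remove 95%. So if we imagine that nothing died at all, we could still draw your whole dose response.

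We might also wonder about bleaching or oxygen depletion with the flow stopped. Mature EGFP needs no oxygen to fluoresce, and identically imaged, steady controls rule out much bleaching. But those controls sit at pH 6.7, so they tell us nothing about acid.

Some cells may really die, especially near pH 2.5. Even then, dose and acidity change together, so we couldn't separate an action specific to NAC from acid killing.

We therefore can't name a bactericidal dose, whether 1.6 mg/ml or any other. The signal loss most likely reflects cytoplasmic acidification, with an unknown amount of killing. Let's restore neutral medium and reimage: recovery within minutes would demonstrate quenching, though it wouldn't prove survival. For the dose itself, we should neutralise, disperse and plate the biofilms, looking for the lowest concentration that gives a three-log fall in viable counts, and compare acidic NAC with neutralised NAC and pH-matched medium.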